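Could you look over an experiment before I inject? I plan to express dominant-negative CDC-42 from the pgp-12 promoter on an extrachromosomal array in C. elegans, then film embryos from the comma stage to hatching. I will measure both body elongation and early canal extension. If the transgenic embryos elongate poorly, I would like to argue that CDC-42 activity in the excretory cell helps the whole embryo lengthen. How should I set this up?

One would normally assign the defect to the cell that the promoter is known for, but existing pgp-12 reporters also light up other embryonic tissues. Your construct could impair elongation by inhibiting CDC-42 signaling in those tissues, with no contribution from the excretory cell.

Before filming phenotypes, put a fluorescent reporter behind your exact pgp-12 fragment, at the copy number you intend to use. Collect stacks through the entire embryo from before elongation until hatching. A clean pattern in larvae cannot tell you where the inhibitor was made during those hours.

If other cells express it, remake the construct with the 785 bp upstream of the T28H11.8 start codon. That fragment gives detectable reporter expression only in the excretory cell and is on by threefold. Check its onset in your line, since much of body elongation is over by then and normal embryos would not exclude an earlier role.

Use the T28H11.8 construct for canal extension. For earlier body defects, mark the pgp-12 array and score mosaics to see which cells must carry it for elongation to fail.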